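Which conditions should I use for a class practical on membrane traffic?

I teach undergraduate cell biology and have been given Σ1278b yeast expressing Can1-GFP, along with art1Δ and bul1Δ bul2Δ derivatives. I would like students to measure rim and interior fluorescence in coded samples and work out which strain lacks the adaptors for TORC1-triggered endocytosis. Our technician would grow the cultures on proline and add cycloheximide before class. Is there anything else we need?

Grow them on ammonium, or your coded samples may all look alike. Limited evidence indicates that cycloheximide internalises Can1 on proline without Art1 or Bul1/2, whereas on ammonium it needs Bul1/2 and still stimulates TORC1.

Supply 10 mM ammonium sulfate as the only nitrogen, with no arginine, lysine or histidine, which could engage Art1. After three hours in 50 µg/mL cycloheximide, only bul1Δ bul2Δ should retain roughly its untreated rim-to-interior ratio. Rehearse with both media first. If you must use proline, trigger endocytosis with ammonium in recycling-defective ypt6Δ strains.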